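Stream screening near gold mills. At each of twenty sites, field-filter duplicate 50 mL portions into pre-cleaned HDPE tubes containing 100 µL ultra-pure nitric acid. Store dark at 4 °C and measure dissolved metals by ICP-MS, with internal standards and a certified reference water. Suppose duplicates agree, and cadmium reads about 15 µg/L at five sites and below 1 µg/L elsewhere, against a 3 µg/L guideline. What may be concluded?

Let's first ask whether our handling could supply the cadmium. At 15 µg/L, each tube holds 0.75 µg. To deliver that in 100 µL, the acid would need 7.5 mg/L, which is far beyond an ultra-pure grade. The same acid, filters and cleaned HDPE also gave readings below 1 µg/L at fifteen sites. Local dust on gloves could be site-specific, but it would have to deliver matching doses to both tubes at five sites. Field blanks would document this, but contamination is a poor explanation.

Next we ask what else those steps do. The filter removes particle-bound cadmium, as intended, and any adsorption would lower our reading. The acid, at 0.2% by volume, normally brings stream water to about pH 2, keeping cadmium off the walls during cold, dark storage. Near gold mills it may also meet cyanide. That can precipitate silver or copper and release some hydrogen cyanide, so we open suspect tubes with ventilation, but cadmium's weak cyanide complexes simply dissociate and leave it dissolved.

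At the instrument, molybdenum oxide can masquerade as cadmium, and neither internal standards nor a clean reference water would reveal it. However, with oxide formation of roughly a percent or less, we would need molybdenum at around milligrams per litre to create this exceedance. That is unlikely in streams, and we can check it from the molybdenum signal.

We can conclude that dissolved cadmium was about five times the guideline at five sites when sampled, and below it at the other fifteen, assuming the reference water recovered properly. Those five warrant follow-up. Attributing the cadmium to the mills would require upstream and downstream comparisons, since mineralised rock can also supply it, and the low cadmium readings do not clear the other sites of mercury, cyanide or contaminated sediment.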